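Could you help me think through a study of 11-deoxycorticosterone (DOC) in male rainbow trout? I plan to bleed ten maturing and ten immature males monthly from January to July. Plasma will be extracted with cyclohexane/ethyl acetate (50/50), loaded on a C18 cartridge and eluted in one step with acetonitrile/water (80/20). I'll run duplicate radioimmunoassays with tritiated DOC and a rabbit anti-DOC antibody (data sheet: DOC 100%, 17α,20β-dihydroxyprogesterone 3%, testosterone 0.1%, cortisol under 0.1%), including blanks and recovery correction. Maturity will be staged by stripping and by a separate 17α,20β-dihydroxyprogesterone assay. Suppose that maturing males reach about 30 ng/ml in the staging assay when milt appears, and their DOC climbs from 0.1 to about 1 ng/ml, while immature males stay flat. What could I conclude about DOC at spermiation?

Let's ask what this assay relies on. A DOC immunoassay with a simple clean-up works when cross-reacting steroids are scarce, as 17α,20β-dihydroxyprogesterone is in mammalian plasma. In spermiating trout it is abundant, and our solvent extraction and single C18 elution will carry it along with DOC.

Now we multiply: 3% of 30 ng/ml is 0.9 ng/ml of apparent DOC. Our rise, from 0.1 to 1, is also 0.9 ng/ml. Cross-reactivity varies along the displacement curve, so we cannot subtract it precisely, but it could explain everything. Immature males would stay flat either way, and blanks and recovery correction won't reveal it.

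What about other steroids? Even 100 ng/ml of testosterone or cortisol would add about 0.1 ng/ml at most. Cortisone is unlisted, but shares cortisol's oxygenation at positions 11 and 17, so it is probably minor too.

We therefore cannot conclude that DOC rises at spermiation. Most likely, much or all of the increase is the staging steroid measured again. We should separate the two by HPLC before the radioimmunoassay, or use LC-MS/MS, and run immature plasma spiked with 30 ng/ml dihydroxyprogesterone through the present method. Only a rise that survives separation counts as DOC.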